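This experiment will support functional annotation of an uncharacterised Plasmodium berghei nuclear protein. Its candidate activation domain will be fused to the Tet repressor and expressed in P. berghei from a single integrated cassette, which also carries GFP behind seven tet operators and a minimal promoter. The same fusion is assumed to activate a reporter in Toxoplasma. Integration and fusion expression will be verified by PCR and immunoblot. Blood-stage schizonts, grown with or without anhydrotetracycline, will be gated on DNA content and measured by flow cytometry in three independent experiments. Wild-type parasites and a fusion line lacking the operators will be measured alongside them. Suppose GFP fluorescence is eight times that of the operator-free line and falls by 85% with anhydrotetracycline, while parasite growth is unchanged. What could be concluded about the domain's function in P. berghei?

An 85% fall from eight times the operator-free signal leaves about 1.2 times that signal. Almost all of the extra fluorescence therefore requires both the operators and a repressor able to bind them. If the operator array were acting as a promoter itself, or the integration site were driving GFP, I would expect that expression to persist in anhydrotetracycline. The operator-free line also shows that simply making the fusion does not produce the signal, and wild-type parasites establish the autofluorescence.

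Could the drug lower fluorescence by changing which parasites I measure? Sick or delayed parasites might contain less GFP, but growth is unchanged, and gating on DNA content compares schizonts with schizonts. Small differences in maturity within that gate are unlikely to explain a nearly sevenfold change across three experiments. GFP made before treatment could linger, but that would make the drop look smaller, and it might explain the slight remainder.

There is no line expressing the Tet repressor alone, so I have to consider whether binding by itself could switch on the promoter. What would I see if it could, and the domain did nothing? GFP would need the operators, it would fall when the drug released the protein, and growth would be unchanged. Those are exactly the supposed results. Both comparisons remove the repressor and the domain from the promoter together, so neither separates them, and activity in Toxoplasma cannot settle what happens in another species.

I would not expect much from a bacterial repressor on textbook grounds, but there is limited experimental evidence that the repressor alone can drive such a reporter in P. berghei, sometimes as strongly as a fusion does. The mechanism is unknown, and the size of that baseline in my construct has to be measured.

I could conclude only that the fusion gives operator-dependent, repressible expression, with the domain's contribution undetermined. I would build a repressor-only line as a single copy at the same locus, with the same promoters and reporter, and confirm comparable protein levels by immunoblot. I would annotate the domain as activating only if the fusion significantly exceeds that line across independent experiments.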